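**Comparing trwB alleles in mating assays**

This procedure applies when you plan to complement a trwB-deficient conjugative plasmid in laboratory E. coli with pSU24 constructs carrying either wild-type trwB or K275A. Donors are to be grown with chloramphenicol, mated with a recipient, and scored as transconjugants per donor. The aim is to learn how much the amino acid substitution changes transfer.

1. **Grow both donors at 10 µg/ml chloramphenicol from the transformation onward, on agar and in liquid.** This is the main safeguard. Firmer selection drives the accumulation of K275A plasmids with 1.3 kb of host IS10 upstream of cat, whereas the wild-type plasmid is stable even at 40 µg/ml. Your donors would then differ by more than the substitution. The customary 25 µg/ml also permits insertion in susceptible constructs.

2. **Keep an aliquot of each original plasmid.** You will need it to recognize a change in size.

3. **Digest minipreps from several clones of each allele beside that original DNA.** Look for a backbone fragment about 1.3 kb too long. The trwB insert keeps its length, so sequencing the mutation cannot clear a clone. A sound wild-type plasmid cannot vouch for the mutant either, because susceptibility varies by construct.

4. **Sequence upstream of cat in any enlarged plasmid.** A gel shows only that DNA was added. Finding IS10, 53 bp from the coding sequence with a 9 bp target duplication, identifies the event.

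5. **Replace affected donors.** Try first to regrow from an unaffected clone at 10 µg/ml. Do not tighten selection to clean up the culture, since drug pressure is what makes the larger form build up.

6. **Freeze verified donors and digest DNA from the cultures used for mating.** Susceptible plasmids can last about a week of daily passage at the low dose, but that does not guarantee any particular culture.

7. **Calculate transfer from the cultures that pass.** Divide transconjugants by donors for each allele, then divide the mutant frequency by the wild-type frequency. With both backbones verified, report that ratio as the effect of K275A.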